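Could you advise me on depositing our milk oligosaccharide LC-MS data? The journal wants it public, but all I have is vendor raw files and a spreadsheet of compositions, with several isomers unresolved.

Use GlycoPOST, the free glycomics MS repository. Your raw files and spreadsheet are a sufficient starting point, and unresolved isomers are normal.

1. Keep the vendor files and, ideally, add mzML copies made with ProteoWizard's msconvert. Zip any folder-based data.
2. Give each peak a row with its composition, m/z, adduct, retention time and abundance. Label unresolved isomers as such, claiming structures only where standards or MS/MS support them.
3. Add a sheet matching files to samples, without donor identifiers.
4. Complete the MIRAGE-based forms on sample preparation and instrument settings, then upload.
5. Cite the accession, give reviewers the private access details, and release it on publication.

If the journal wants glycan identifiers too, GlyTouCan accepts compositions without linkages.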